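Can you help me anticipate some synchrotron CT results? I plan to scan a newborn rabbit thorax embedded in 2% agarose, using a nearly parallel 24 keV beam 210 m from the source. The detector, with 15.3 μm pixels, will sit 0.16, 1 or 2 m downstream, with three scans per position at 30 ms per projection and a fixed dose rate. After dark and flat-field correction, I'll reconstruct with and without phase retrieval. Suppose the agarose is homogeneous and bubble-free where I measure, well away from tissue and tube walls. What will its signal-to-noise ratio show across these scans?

Without phase retrieval, the agarose signal-to-noise ratio should be nearly the same at all three distances. With retrieval, it should be higher at every position and rise strongly from 0.16 to 1 to 2 m. The three repeats at each position should agree closely.

Propagation produces fringes where the refractive index changes, and uniform agarose far from any boundary has none. Its reconstructed mean is simply its attenuation coefficient, while its noise is set mainly by the number of detected photons. Your exposure and dose rate are fixed, and with the source 210 m away, magnification is only about 1% at the furthest position, so beam spreading barely changes the counts per pixel.

The longer air path could reduce those counts, but only slightly. At 24 keV, an extra 1.8 m of air removes roughly 10% of the photons. Because the ratio scales with the square root of the counts, this costs about 5%, a slight decline on an otherwise flat trend.

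Single-distance phase retrieval of the usual Paganin type acts as a low-pass filter whose width grows with the square root of the propagation distance. For water-like material, its characteristic length is roughly 35, 85 and 120 μm at your three positions, or about two, six and eight pixels, although the exact values depend on the material constants you choose. It preserves the mean in a uniform region while suppressing the high spatial frequencies that carry much of the noise in CT. At tissue boundaries, that same filtering undoes the sharpening produced by propagation.

Expect a gain of at least severalfold at the shortest distance and plausibly tens of times or more at the longer ones. The exact factors depend on detector blur and the reconstruction filter, but the retrieved 2 m scans should have the highest ratio.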